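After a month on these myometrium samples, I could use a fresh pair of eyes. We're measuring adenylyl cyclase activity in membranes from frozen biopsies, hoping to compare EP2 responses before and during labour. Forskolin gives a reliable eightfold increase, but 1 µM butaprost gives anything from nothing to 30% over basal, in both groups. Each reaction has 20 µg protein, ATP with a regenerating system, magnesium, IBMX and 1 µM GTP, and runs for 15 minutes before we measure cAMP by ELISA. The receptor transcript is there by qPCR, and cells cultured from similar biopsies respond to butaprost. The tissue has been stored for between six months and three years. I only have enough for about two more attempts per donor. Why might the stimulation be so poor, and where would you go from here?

My best bet is that you have little functional EP2 coupling in these membranes, and your conditions reveal only part of it. Forskolin stimulates the cyclase directly, so it can work well despite poor receptor or Gs function.

The easiest thing to fix is the agonist. Butaprost at 1 µM may be well below maximal, especially if yours is the methyl ester, which intact cells can hydrolyse to the more potent free acid. EP2 can also lose affinity when cells are disrupted, so membranes may need 10 to 30 times more agonist than your cultures. That varies between labs and may not hold in myometrium, so check with a curve of the free acid from 30 nM to 100 µM, matching the vehicle, and choose a dose on the plateau. I'd also raise GTP to 10 µM and try about 1 to 2 mM free magnesium, since high magnesium raises basal activity and compresses stimulation.

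Next is loss of coupling during storage or preparation. Plot your existing responses against storage time, which costs no tissue. Prepare membranes cold with protease inhibitors and EGTA, avoid refreezing, and include 10 µM indomethacin and an extra wash to limit endogenous prostaglandins.

Third, EP2 may simply be sparse. Transcript doesn't establish receptor abundance, and culture can change expression.

Don't spend either donor attempt yet. Pool leftovers or get spare caesarean tissue, and compare basal, the butaprost free acid curve, 10 µM isoprenaline, 10 µM GTPγS, 10 mM fluoride and forskolin in triplicate. Poor GTPγS and fluoride responses point to damaged Gs. If those work but both agonists fail, suspect receptor coupling generally, bearing in mind that beta responses can be modest at term. If isoprenaline works and even high butaprost doesn't, the problem is specific to EP2. Splitting one fresh biopsy into fresh and snap-frozen halves will test freezing directly. Dilute samples to the middle of the ELISA curve, since 30% can disappear in assay noise.

I'd return to the donors only with reproducible stimulation of around 1.5-fold or better, matching groups for storage time and assay day. Failing that, use the frozen tissue for EP2 radioligand binding if quantities allow, establishing Kd in those membranes first, and make the functional comparison by measuring cAMP or relaxation in fresh strips.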